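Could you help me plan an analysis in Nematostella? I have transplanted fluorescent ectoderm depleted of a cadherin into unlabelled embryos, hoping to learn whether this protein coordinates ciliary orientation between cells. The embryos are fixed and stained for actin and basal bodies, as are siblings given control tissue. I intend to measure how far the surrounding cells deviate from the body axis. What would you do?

Most people would pool the deviations around all living transplants, which confounds gene loss with poor healing. In Clytia, an incompletely integrated graft can act as an aboral pole and redirect distant cells with no candidate gene depleted. Your cadherin makes this especially relevant, since losing it might hinder integration.

Mount the embryos without squashing them and reconstruct their actin surfaces. With basal bodies hidden, flag bulges, rosettes and smooth boundaries wrapped in stretched cells, using unoperated ectoderm for reference. Report the flagged fraction in each group, and test gene function only in the flush, unflagged remainder.

Measure atan2(Δy, Δx) from apical centroid to basal body, tallying nearly centred ones separately. Compare circular means and spreads on each side of the patch, embryo by embryo.

In Clytia, false poles are radial, while core polarity knockdowns reverse aboral neighbours and leave oral and lateral ones alone. A nearby Wnt3 source masks that reversal, so note graft position too. These patterns are thinly supported and may not transfer, so verify yours in flat mosaics made by blastomere injection.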